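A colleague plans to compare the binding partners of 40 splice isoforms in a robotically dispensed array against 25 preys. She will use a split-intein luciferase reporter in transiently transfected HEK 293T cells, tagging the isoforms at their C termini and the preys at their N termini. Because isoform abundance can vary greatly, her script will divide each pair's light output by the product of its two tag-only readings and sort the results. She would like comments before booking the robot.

I would change the division step. It assumes that background keeps up with the product of the tag-only readings, but in these cells a product ten times larger gives only about five times the background. Take two pairs equally far above their own backgrounds, with products a hundredfold apart. Her script would make the high-product pair look about four times weaker, which could pass for an isoform losing a partner. Overall, the ratio sorts pairs only a little better than uncorrected light.

My bet is that the background comes from the intein halves retaining some attraction for each other. As for the shallow rise, I could believe either splicing that strays from mass action or a reader that compresses the signal. She would do the following in both cases.

First, choose isoform and prey combinations that are unlikely to bind, covering the array's full range of tag-only products. I'd start with about 80 in triplicate. Dispense them in the same experiment as the candidates, some established interactors and a tag-only control for every protein.

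Second, and most important, fit log₁₀S = α + β·log₁₀(B × P) using only those negatives. Here S is pair signal, and B and P are the tag-only readings. Both coefficients must come from her own run.

Third, subtract the fitted value from every pair's log₁₀S and sort downward. A result of one means ten times expected background.

Fourth, refit with some negatives left out and see that their scores stay level across the range. Flag pairs beyond that range. A weak or bowed fit calls for a linearity check and direct expression measurements.

Finally, set a threshold. My first try would be the negatives' 95th percentile. Raising it above every negative will miss roughly half of the real interactions, so one missing call does not establish that an isoform cannot bind.

She should book the robot once the negatives are in the layout and the fitted score is in the script.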